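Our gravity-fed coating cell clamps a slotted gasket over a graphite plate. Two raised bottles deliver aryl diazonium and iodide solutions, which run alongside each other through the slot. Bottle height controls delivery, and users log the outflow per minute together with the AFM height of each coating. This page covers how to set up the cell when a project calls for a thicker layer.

1. Start with slot volume divided by total outflow near 0.2 seconds. This is only a rough guide borrowed from another geometry.

2. Coat plates at that bottle height, above it and below it for equal times, then compare matching spots. Thickness should peak between the extremes. A rush sweeps reagents away, while a trickle can also leave just a monolayer, probably because iodine builds up and consumes the aryl radicals.

3. Keep the best height and run longer, topping up the bottles. This adds material while preserving the most favorable radical concentration.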